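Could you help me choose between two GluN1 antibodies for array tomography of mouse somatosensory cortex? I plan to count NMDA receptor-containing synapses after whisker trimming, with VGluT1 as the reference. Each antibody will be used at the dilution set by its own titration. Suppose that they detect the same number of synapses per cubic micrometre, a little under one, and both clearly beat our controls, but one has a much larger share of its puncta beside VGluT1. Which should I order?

Order the one with the larger share of puncta beside VGluT1. Ranking antibodies to one target mainly by this fraction is workable and agrees closely with expert judgment.

Chasing the fraction causes trouble when you are choosing a dilution. Some validated glutamate receptor antibodies in mouse cortical arrays hold a nearly steady fraction as they are diluted, while finding severalfold fewer synapses. Your candidates are each titrated and find equal numbers, so preferring the higher fraction sacrifices no detections. Their density is also plausible for excitatory synapses.

Make the final comparison with the same settings for both. On well-aligned 70 nm sections, require puncta of at least 0.2 × 0.2 µm in two consecutive sections, and divide the number beside VGluT1 by the total. The better score might reflect less off-target binding, although the score cannot establish that.

Look through the winner's images for crisp puncta, and confirm that its signal disappears in knockout tissue. Then run the whisker experiment with that antibody at its titrated dilution.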